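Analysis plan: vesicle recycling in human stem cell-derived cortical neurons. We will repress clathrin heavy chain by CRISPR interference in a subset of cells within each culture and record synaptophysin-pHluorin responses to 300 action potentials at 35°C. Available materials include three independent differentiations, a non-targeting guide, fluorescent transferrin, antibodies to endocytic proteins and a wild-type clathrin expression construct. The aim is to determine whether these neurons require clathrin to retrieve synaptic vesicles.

Rationale. Dependence will be judged against measured residual protein. Blocked transferrin uptake will not qualify a culture as sufficiently depleted, because retrieval can remain nearly normal with about a quarter of clathrin left, when uptake is largely lost. Severalfold slowing is expected near an eighth, including at physiological temperature. These guide values come from somatic staining in mouse neurons, and results across laboratories are mixed, so we will establish the thresholds in human cells ourselves.

1. Depletion series. We will follow each differentiation to about 90% loss or more, sampling daily once loss approaches 70%. A few percentage points may change the outcome.

2. Residual protein. At every time, we will divide background-subtracted clathrin staining in guide-expressing somata by that in neighbors without the guide. This ratio will set the endpoint, since cultures may deplete at different speeds.

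3. Function. Transferrin uptake and retrieval will be measured at matching times. Because depletion can shrink responses, traces will be normalized as (F − baseline)/(peak − baseline). We will report initial decay slopes in percent per second, as time constants are unreliable for nearly flat traces.

4. Primary analysis. Both readouts, expressed relative to the non-targeting control, will be plotted against residual clathrin to find where each falls. If retrieval is preserved throughout, we will conclude only that it tolerates the depletion achieved. Conflicting reports will be compared on this axis before different pathways are proposed.

5. Validation. Any block must be rescued by wild-type clathrin, with other endocytic proteins unchanged. External acid must quench the persistent fluorescence, showing that the reporter is exposed to the bath and has not entered slowly acidifying compartments.

Limits. Deeper depletion also lasts longer, and rescue cannot exclude every indirect effect. Imaging after trains will neither resolve ultrafast endocytosis nor identify the step that fails.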